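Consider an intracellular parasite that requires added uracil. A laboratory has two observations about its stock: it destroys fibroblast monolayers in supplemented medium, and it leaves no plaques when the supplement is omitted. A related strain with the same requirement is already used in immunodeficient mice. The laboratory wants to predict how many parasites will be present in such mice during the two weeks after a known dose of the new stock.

Let g(c) be doublings per day at uracil concentration c, and let k be host removal in halvings per day. Treating both as constant gives the simple model N(t) = N(0) × 2^[(g(c) − k)t]. Hence net doublings equal log2(recovered/inoculated), and numbers rise whenever g(c) exceeds k.

The two cultures show only that g is near zero without uracil and large with plenty. A mouse may offer something in between, while immunodeficiency lowers k. Expansion therefore needs no reversion. A tenfold rise over twelve days takes only about 3.3 net doublings, a pace that routine plaque assays miss.

Nor can g(c) be borrowed from a relative. In Toxoplasma, it becomes detectable near 1 µM for ΔompdcΔup but near 30 µM for cps1-1. Rag1−/− mice reportedly tolerate the latter, whereas a million of the former given intraperitoneally should be expected to kill within about three weeks.

It follows that we must locate the start of the curve relative to that of a tolerated strain.

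1. Remove carried-over uracil by filtering freshly released tachyzoites of each strain and washing twice.
2. Synchronize entry by infecting fibroblasts at a multiplicity of 0.1 for one hour without uracil, then rinsing.
3. Vary c in duplicate cultures, using zero and doublings from 0.25 to 512 µM.
4. Count parasites in 50 random vacuoles per culture at 32 hours, in three independent experiments. Each vacuole starts with one parasite, so its count records division.
5. Plot the mean against c and identify the first rise above the control and the plateau, extending the series as required.

An onset at low micromolar levels, or far below the reference, warrants assuming growth in vivo and preferring the more stringent strain.

Tissue c remains unknown, so the mechanism is unproven and no cutoff guarantees safety. Test the actual dose and genotype for at least four weeks, with wild-type controls and humane endpoints. Count extracellular parasites and infected cells through day 12, and reculture with and without uracil to check for reversion. The model omits lethal inflammation, so also measure serum IFN-γ, IL-12 and IL-10.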